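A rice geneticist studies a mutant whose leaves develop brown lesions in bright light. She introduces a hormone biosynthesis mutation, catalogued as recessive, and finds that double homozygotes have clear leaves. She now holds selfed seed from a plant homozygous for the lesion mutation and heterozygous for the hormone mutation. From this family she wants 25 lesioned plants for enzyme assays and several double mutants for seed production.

Question 1. What should she establish before the main sowing?

She should establish whether heterozygotes form lesions, by growing genotyped seedlings beside the lesion mutant at matching age, light and day length. A catalogue's "recessive" may not apply to lesion suppression. One sid2 allele prevents lesions in Arabidopsis atips1, although that cannot tell her how rice will behave.

Question 2. How does the answer change the number of plants?

The lesioned fraction is p = a/4 + b/2 + c/4, where a, b and c are lesion frequencies with zero, one and two hormone mutant alleles. Taking a = 1 and c = 0, lesioned heterozygotes give 0.75 and clear heterozygotes give 0.25. For about 97.5% confidence, she needs Np − 2√(Np(1−p)) ≥ 25, so N is about 42 or 145 respectively, before germination losses. Until she knows, she should budget for 145.

Question 3. Can she choose her seed parents by their clear leaves?

She should genotype them first. If one copy suppresses lesions, two thirds of the clear plants are heterozygous, and lesions will return among their offspring.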